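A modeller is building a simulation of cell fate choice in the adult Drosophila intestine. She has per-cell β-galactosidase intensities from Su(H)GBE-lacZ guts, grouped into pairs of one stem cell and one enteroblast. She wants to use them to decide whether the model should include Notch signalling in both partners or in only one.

Write measured intensity as I = B + f(N), where B is background and f(N) is the reporter's response to Notch activity N. For Su(H)GBE-lacZ, f(N) is negligible at stem cell levels, so I ≈ B even though N exceeds zero. She therefore needs E(spl)mβ-lacZ, which responds weakly in stem cells and strongly in enteroblasts. Subtracting the median of matching reporter-free cells estimates f(N). Notch RNAi should drive that remainder towards zero in stem cells, supporting activity in both partners. Since f may be nonlinear, intensity ratios do not establish activity ratios.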